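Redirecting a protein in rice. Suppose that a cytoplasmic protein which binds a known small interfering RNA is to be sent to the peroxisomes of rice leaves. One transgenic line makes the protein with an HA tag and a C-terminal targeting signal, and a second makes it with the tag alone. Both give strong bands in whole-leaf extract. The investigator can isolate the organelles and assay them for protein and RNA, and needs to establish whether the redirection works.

The amount of a protein found in an organelle depends on how much enters and on how long it lasts there. HA-tagged carriers can be plentiful in leaf extract and nearly undetectable in peroxisomes, even with antibodies to the carrier itself, while delivering RNA efficiently. Requiring enrichment like that of a resident enzyme can therefore eliminate a working line.

The better criterion is delivery of the known RNA. Isolate peroxisomes from fresh leaves of the two lines in parallel, and repeat with independent batches of plants. Confirm that each total extract contains the RNA and that the preparations yield similar amounts of a peroxisomal marker. Then conclude that import occurs if the RNA accumulates only in organelles from the line bearing the signal.

Detect the carrier on its own blot, using a loading series to find how much more peroxisomal protein it requires than the marker does. State both amounts.

The supporting evidence is narrow and comes from Arabidopsis, so each rice fusion needs this test. A positive result does not reveal what fraction of the carrier was imported.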